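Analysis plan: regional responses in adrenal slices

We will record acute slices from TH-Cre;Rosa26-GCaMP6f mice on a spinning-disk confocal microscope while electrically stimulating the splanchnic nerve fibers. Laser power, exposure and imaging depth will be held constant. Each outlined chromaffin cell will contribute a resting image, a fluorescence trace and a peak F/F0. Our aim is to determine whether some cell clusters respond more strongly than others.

We will first plot peak ratios against background-subtracted resting brightness. TH-Cre labeling can be uneven, and in faint cells autofluorescence may dominate F0, shrinking ratios severalfold. Small responses with normal kinetics in dim cells will be provisionally attributed to weak expression. Clusters will be compared within brightness groups, without pooling amplitudes or inferring reduced calcium entry from dim cells. Because this interpretation has limited support, we will check it by GFP staining. If labeling is patchy, we will consider Sox10-Cre, excluding its labeled glia by tyrosine hydroxylase staining.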